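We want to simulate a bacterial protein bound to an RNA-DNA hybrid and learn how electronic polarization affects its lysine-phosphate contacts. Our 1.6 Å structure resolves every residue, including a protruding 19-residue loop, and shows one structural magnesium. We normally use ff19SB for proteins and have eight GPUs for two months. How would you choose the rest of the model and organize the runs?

Uncertain starting contacts often spoil such projects, but a complete structure at your resolution largely removes that worry.

The harder issue is that you want to add a physical effect and attribute whatever changes to it. Upgrading just one part of a model can also disturb its compromise with the other parts. Fragile regions then fail, and their failure gets credited to the better physics.

For you, the cheap upgrade would be polarizable O3P water around an unchanged protein. If the loop or magnesium site came apart and dragged lysines off the hybrid, you would overestimate how much polarization weakens those contacts.

With ff19SB/OL3, O3P can disorganize proteins bound to RNA in hundreds of nanoseconds, first at long loops, termini and metal sites. Protein-water interactions are probably out of step with those inside the protein. For a hybrid I can only suspect the same, and matched runs of the whole complex should tell you.

Build your production baseline with fixed charges, running about four 500 ns replicas each of ff19SB in OPC and ff14SB in SPC/E. Keep the nucleic acid parameters identical, match the ions to each water, and restrain the magnesium. Follow the interface throughout, because OPC too can disrupt protein-RNA contacts in microsecond runs.

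For polarization itself, consider AMOEBA, allowing for runs about 75 times slower and for loops that sometimes destabilize within 100 ns. Whichever polarizable model you try, compare protein-only RMSD, loop structure and metal distances with both baselines, and interpret the lysine contacts only while the protein remains intact.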